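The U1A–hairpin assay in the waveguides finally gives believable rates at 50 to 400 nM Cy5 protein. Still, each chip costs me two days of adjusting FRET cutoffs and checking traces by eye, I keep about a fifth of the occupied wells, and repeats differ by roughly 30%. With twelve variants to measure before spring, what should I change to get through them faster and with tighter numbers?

I'd stop assigning events by FRET cutoff and require a donor drop, using one automated pipeline. Cy5 protein sticking in the wells adds a wandering acceptor signal even under donor-only excitation, creating false events and merging real ones, which probably explains the endless adjusting. Sticking leaves the donor unchanged.

Select wells by fixed rules: one donor bleaching step, adequate signal to noise and a minimum lifetime. Don't require many transitions, since that favors fast molecules. Correct for background and bleed-through, truncate at bleaching and exclude donor blinks. Then calculate A × (D − D0)² for each frame, where A and D are the acceptor and donor intensities and D0 is the median of that trace's unbound donor plateau. This stays near zero unless the donor falls. Have the script set one threshold per trace, above baseline noise, starting at an eighth to a quarter of the bound level.

Record a protein-free movie to count false events from the donor, and one with unlabeled U1A to check for changes in donor brightness. Neither reveals sticking, so also confirm that a nonbinding hairpin gives essentially no events at 400 nM Cy5 protein.

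The score can miss low-FRET binding and its error rate is uncertain, so try it first on three existing chips, overlaying calls on both channels, tallying why wells are rejected and bootstrapping by molecule. If the rates converge, freeze the settings and inspect only about 30 random traces per chip. If most rejects have multiple donors, load less RNA. If thresholding is too noisy, fit a two-state HMM to the normalized donor with rates shared across wells, using something like tMAVEN, or fit both channels with a drifting acceptor background for each well.

Remaining scatter mainly in the on rate suggests protein delivery, so use single-use aliquots, low-binding tubes and 0.1 mg/mL BSA, and measure each variant's labeling fraction. Keep salt identical, because U1A association is sensitive to it. Scatter in the off rate points to temperature or Cy5 bleaching, which a second laser power will reveal.

For the variants, run two concentrations on each of three chips, with a wild-type reference on every chip, and report ratios to it. Protein variants can share a chip if washing returns it to baseline. Save full titrations for surprises.

Any variant that binds often enough below about 10 nM can go on ordinary TIRF. If you only need average rates, SPR could cover all twelve in a week or two, with low RNA density and fast flow to limit rebinding.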